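Two substances that register at the same position tend to be reported as the one we expected. In magnetic resonance spectra of mouse lumbar spinal cord, the peak conventionally labelled myo-inositol is probably mostly glycine. A rise can be misread as a glial reaction unless myo-inositol's other resonances are checked.

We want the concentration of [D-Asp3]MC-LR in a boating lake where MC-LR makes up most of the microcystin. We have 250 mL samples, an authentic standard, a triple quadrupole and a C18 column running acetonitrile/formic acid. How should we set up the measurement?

This target also comes among similar compounds, so a shared signal could credit it with their amounts.

| Spinal cord | Lake extract |
|---|---|
| Shared resonance | Shared retention, precursor and generic fragments |
| Myo-inositol | [D-Asp3]MC-LR |
| Glycine | Isomers lacking an Adda backbone methyl (dmAdda) |
| Other resonances | Fragments locating the missing methyl |

Unlike glycine in the cord, these isomers are of uncertain abundance. When they accompany MC-LR, they can coelute with the target and contribute to the generic ions 135.1 and 213.1. The result then reads high despite acceptable retention and ion ratio.

Choose 981.5 → 539.3 for quantitation and 375.2 for qualification. Add their counterparts shifted by 14 Da, 553.3 and 361.2, and look for both beneath the target peak in real lake extracts.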